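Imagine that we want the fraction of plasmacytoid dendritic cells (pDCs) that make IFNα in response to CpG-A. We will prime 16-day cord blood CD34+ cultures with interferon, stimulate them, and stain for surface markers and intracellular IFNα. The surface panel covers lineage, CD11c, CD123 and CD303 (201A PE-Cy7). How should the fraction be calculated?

Most people would divide IFNα+ cells by all cells in the lineage-negative, CD11c-negative, CD123+ CD303+ gate. But fluorescence records bound antibody, whether specific or not. Without thorough blocking, the gate holds H CD123-high cells plus M intermediate cells whose CD303 staining is largely nonspecific. If their response rates are p and q, then:

Measured fraction = (Hp + Mq) / (H + M).

Whenever q is below p, the extra cells drag the result down. Nonspecific binding can be blocked while specific binding remains, so blocking identifies them.

Compare CD303 within each CD123 population after no block, your regular block, human IgG, TruStain FcX, and both. The pair almost entirely removes the false signal. Use 2.5 µL each in 50 µL total, titrating the IgG, for 15 minutes at room temperature, then stain unwashed.

After a selective drop, try estimating p from CD123-high cells retaining CD303, although this rule is only provisional and excludes a few TLR9-responsive cells. Keep the block that worked, and remove the cells that lost CD303 from both numerator and denominator.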